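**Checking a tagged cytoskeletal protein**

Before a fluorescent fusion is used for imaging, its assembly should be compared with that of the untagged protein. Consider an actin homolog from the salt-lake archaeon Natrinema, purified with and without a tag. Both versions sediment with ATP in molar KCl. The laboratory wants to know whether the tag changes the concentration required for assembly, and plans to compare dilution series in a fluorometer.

Sedimentation does not guarantee a light-scattering signal. Haloarchaeal actin polymer may be optically undetectable in salt buffer alone, so a functional fusion could be wrongly discarded as inactive. Polyethylene glycol (PEG) can make assembly visible, possibly by drawing small or short-lived filaments into large bundles. The following procedure is applied to both versions.

First, determine protein concentration by the same assay, choosing BCA if either version lacks tryptophan.

Second, measure the critical concentration (Cc) without PEG. Samples at several concentrations receive 2.5 mM MgATP, stand for three hours at 37 °C, and are centrifuged at about 436,000 × g for 30 minutes. Plot pelleted against total protein and extrapolate to zero pellet. Supernatant levels are less reliable because they include inactive protein.

Third, transfer fresh protein into nucleotide-free 10 mM HEPES, pH 7, containing 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP.

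Fourth, and most importantly, establish a detectable signal. Add 3 mM MgATP to the most concentrated sample in the presence and absence of 17.6% PEG 8000, with parallel ADP and protein-free mixtures. Vary PEG until the ATP response is clear and the ADP response negligible. PEG can drive KCl out of solution, so exclude crystals and record the final salt level. Use identical conditions for both proteins, omitting PEG if both scatter well unaided.

Fifth, hold a series bracketing each pelleting Cc at 37 °C for three hours. Record 315 nm scattering at 90°, and establish the plateau with later readings.

Finally, correct with PEG-matched blanks and fit I = b + m·max(0, C − Cc), where C is total protein, b the baseline and m the slope. Several points must lie below the break. Compare breakpoints, since slopes also reflect bundling.

Both assays yield apparent values, and a tag effect is more convincing when PEG-free pelleting shows it too. These conditions derive from a single protein and need piloting for any other. Stable bundles in PEG do not reveal native dynamics, and salt crystals make negative-stain electron microscopy a poor confirmation.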